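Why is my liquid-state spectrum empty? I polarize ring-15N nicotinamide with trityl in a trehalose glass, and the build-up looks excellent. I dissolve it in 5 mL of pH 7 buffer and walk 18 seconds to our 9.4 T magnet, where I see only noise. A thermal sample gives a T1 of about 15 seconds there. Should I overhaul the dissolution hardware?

Blaming the hardware would overlook relaxation during your walk, where neutral T1 drops to a few seconds. Dissolve in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH at pH 13. Make sure the sample emerges at pH 12–13, and detect it unneutralized. Although the pKa is 3.35, lifetime improves right into strong base, where protective additives and carrier magnets are unnecessary. D2O won't save a neutral sample, and it worsens T1 and polarization in alkali. Results vary between labs, so try both pH values yourself.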